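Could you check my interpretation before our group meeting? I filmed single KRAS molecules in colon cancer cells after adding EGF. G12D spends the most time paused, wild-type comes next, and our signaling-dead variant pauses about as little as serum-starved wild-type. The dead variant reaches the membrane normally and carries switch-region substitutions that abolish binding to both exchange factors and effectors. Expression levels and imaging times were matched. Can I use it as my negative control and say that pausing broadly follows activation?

Your dead variant cannot bind exchange factors, and that decides the matter. Inactive mutants mislead when they hold on to a slow activator, as S17N probably does with SOS1 after EGF, and they can then pause more than oncogenic KRAS. Reports of that effect are mixed, so check it with two-color imaging if you ever add S17N. Your variant lacks that interaction and already matches the starved baseline. Keep it as your negative control, report paused time divided by tracked time, and say that pausing broadly follows activation in this panel.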